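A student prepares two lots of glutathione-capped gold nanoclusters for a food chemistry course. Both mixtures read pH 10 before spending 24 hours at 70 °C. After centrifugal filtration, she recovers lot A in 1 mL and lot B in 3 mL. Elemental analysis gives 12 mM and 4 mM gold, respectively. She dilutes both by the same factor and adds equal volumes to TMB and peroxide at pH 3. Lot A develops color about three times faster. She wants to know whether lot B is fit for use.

Question 1. Most people would first correct the rates for gold concentration. Is that the right approach here?

Yes. Equal volumes of these stocks deliver different amounts of catalyst, and within the linear range the rate is proportional to the amount added. She should divide each blank-corrected rate by the gold concentration in its well. Lot A supplied three times as much gold and reacted about three times as fast, so the two lots have about the same activity per unit of gold.

Question 2. When would a slow lot point to a synthesis problem, and does that apply to lot B?

A large loss occurs when gold salt and glutathione are heated at their natural pH of about 2. The resulting clusters oxidize TMB roughly 30 times more slowly than clusters grown at pH 10, although their size and ligand content are similar. That gap survives correction for concentration, and the remedy is a new synthesis with NaOH added before heating. Here, both mixtures were already at pH 10 when heating began. That cause is absent, and she has no reason to remake either lot.

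Question 3. How should she confirm the result and prepare the lots for class?

First, she mixes one volume of lot A with two volumes of its storage buffer, bringing it to 4 mM gold. Second, she dilutes both stocks identically to a working concentration. Third, she sets up replicate wells containing TMB and 1 M peroxide at about pH 3, adding clusters to the test wells and buffer to the blanks. Fourth, she immediately follows absorbance at 652 nm and fits the initial straight portion, repeating with more dilute clusters if it curves too soon. Finally, she subtracts the blank slope and compares the lots. If they agree within replicate scatter, she can label both with their gold concentration and use them interchangeably.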